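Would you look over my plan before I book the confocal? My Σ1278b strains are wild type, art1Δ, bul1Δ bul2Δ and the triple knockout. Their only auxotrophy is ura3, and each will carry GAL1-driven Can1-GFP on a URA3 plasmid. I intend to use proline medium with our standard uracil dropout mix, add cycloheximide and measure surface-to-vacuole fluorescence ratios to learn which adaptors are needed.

Change the medium before you book. Replace proline with 10 mM ammonium sulfate, and leave out the dropout mix, which your transformants do not need.

Under those conditions, cycloheximide removes Can1 through Bul1/2, with no need for Art1. Proline risks hiding that route, as limited evidence indicates that neither is required there. The mix adds a separate problem: its arginine provokes largely Art1-dependent internalization, and its lysine and histidine may expose Art1's recognition site.

Grow all four strains at 29 °C in minimal medium at pH 6.1 with 2–3% galactose. Stop new expression with 3% glucose for one hour, then apply 50 µg/mL cycloheximide for three hours. Compare each strain's ratio with that of its own untreated culture. A separate tube given 5 mM arginine makes a good positive control, and art1Δ will retain only a weak response to it.

Expect cycloheximide to lower the ratio only in the strains that still have Bul1/2. Report that dependence with the nitrogen source and the omitted amino acids stated beside it.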